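When you tightly ligate and cut the rat L5 spinal nerve, it is natural to assign any later response from the sciatic nerve or paw to spared afferents. However, cut L5 axons grow around the ligature and reconnect. They emerge on the ventral side, just proximal to the suture, and rejoin the sciatic nerve as an easily missed translucent strand that whitens later.

This new nerve carries signals to the L5 dorsal root. Sciatic stimulation activates a minority of root filaments by two weeks and most by four. Mechanical receptive fields below the knee are sparse at two weeks and robust by four. Axons reach the paw in about three to four weeks.

This happens in adult Sprague Dawley rats of both sexes after L5 is tied with 6-0 silk and cut about 1 mm distally, and it persists for at least ten weeks. Don't assume that other strains or surgical variants prevent it. In the first week, regrowth cannot have reached the paw, so spared afferents carry paw input. After spared nerve injury with 2–4 mm of nerve removed, regrowth forms a neuroma instead of reconnecting.

Whether regenerated L5 afferents carry the signal for later paw withdrawal isn't established; spared L4 afferents could carry it all. Testing within L4 territory does not guarantee excluding L5 input. The injured nerve influences withdrawal either way: semaphorin 3A at the stump or GAP43 knockdown in the L5 ganglion reduces mechanical hypersensitivity before axons could reach the paw.

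From two weeks onward, do the following.

1. At the endpoint, inspect the ligature's ventral side under a dissecting microscope for a strand joining the sciatic nerve. Before treating L5 as disconnected, confirm that sciatic stimulation activates the L4 root but not the L5 root. Terminal recording from 30–50 µm filaments across most of the L5 root works for this.

2. To trace paw reinnervation, inject 10 µl of Fast DiI (5 mg/ml in DMSO) subcutaneously into the paw just after transection and later look for labeled L5 ganglion neurons. Labeling is often still absent at three weeks, when the nerve already conducts.

3. To isolate spared input, free the stump and all regrowth and re-cut them at the original injury site just before recording. This abolishes evoked L5 responses. It also removes almost all spontaneous L5 firing, which could alter dorsal horn excitability.

Unless you have excluded or interrupted this route, do not assign responses solely to spared afferents from two weeks onward for the sciatic nerve and leg, or from about three weeks for the paw.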